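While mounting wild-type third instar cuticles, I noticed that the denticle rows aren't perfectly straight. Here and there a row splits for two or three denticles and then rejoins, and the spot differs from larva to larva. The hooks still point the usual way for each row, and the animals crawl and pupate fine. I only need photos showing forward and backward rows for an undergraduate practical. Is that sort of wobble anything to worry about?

No, that wobble is normal. Denticle rows are made by lines of epidermal cells that don't pack perfectly, so short splits and kinks turn up in wild-type larvae. A real patterning defect would tend to recur, with missing or fused belts or many misdirected hooks. Your preparations are fine for the practical.

For the photographs:

- Choose a flat, ventral-side-up belt from about A2 to A6, where the opposing rows are easy to compare.
- Take a 10x view for orientation and a 40x view for the hooks, using phase contrast or brightfield with the condenser iris partly closed. A short focus stack helps if the tips and bases aren't sharp together.
- Keep anterior the same way in every picture, label it and add a scale bar. The dark mouth hooks identify the head end.

If a split appears in your best image, use it anyway, and tell the students to score the direction of the hook tips.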